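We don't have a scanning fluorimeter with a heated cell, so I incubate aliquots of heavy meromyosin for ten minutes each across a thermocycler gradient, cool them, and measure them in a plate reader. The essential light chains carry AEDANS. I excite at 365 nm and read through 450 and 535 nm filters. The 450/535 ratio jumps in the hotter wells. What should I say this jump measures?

Add wells of free labelled light chain and compare their ratio with that of unheated heavy meromyosin, matching buffer, dye concentration and reader settings. A higher ratio need not mean burial in aggregates, because the free chain can be bluer than the bound one. Evidence for that direction is sparse, so let your wells decide. Put free chain through the gradient too. If its ratio starts higher and stays flat, your jump probably reports release as the regulatory domain melts. If the unheated ratios match, release alone cannot explain it.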